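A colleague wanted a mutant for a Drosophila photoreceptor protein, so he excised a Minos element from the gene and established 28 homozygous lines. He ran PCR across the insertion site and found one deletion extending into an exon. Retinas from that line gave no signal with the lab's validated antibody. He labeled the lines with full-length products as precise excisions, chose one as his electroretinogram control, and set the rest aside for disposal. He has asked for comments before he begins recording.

Keep those vials, and stain all 28 lines with positive and null controls. A full-length product can conceal a small or distant lesion, and protein can be missing despite complete excision and undamaged exons. This is known from only one allele, but you could be discarding mutants or using one as your baseline. Your control needs normal staining and normal light responses. Test any reproducibly weak line for complementation over a deficiency. If it fails, sequence the entire locus with its introns, compare it with the parental chromosome, and keep the allele even if the changes look innocent.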